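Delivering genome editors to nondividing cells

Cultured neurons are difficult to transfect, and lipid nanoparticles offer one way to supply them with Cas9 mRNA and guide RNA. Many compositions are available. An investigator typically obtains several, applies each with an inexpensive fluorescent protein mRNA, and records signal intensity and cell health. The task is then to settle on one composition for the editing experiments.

Make that decision by measuring editing. Performance depends on the RNA carried, so a composition that glows severalfold brighter can nevertheless edit substantially less. The frequency of this reversal is not established, and dimness is no virtue in itself. Retain both bright and dim candidates, load them with Cas9 mRNA and an identical guide, and treat at least three wells each at two matched doses. Sequence about two weeks later. Rank by mean indel fraction, taking viability into account, and verify the leader with fresh particles and cells before purchasing in quantity.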